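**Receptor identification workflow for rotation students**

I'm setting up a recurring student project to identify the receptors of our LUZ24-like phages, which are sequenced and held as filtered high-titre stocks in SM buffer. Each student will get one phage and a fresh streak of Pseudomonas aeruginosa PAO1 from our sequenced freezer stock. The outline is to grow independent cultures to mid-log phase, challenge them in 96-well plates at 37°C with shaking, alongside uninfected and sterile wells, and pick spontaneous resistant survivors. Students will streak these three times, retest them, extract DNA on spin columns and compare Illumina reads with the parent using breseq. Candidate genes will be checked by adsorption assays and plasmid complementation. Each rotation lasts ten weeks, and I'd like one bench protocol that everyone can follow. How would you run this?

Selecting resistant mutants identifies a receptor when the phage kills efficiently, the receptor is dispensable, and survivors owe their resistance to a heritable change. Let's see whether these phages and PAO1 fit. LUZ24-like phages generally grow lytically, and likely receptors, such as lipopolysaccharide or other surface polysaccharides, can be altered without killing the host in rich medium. But is killing efficient in that medium? The outline leaves the broth unspecified, and mid-log cells displaying little receptor would survive and outnumber true mutants. Reasoning makes that only a possibility. It is in experiments with these phages, so far limited in scope, that LB was found to give weak killing of PAO1, apparently because growing cells expose little of the receptor Psl, while minimal medium can give clearing. Laboratories' findings are mixed, so we should test this locally.

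I would make choosing the medium the first step for everyone. Grow PAO1 in LB and in MOPS with 20 mM acetate, calcium and iron. Dilute each to 10⁵ CFU/mL and follow optical density for 24 hours at 37°C, with and without phage at an MOI of 1. Divide each infected curve's area by its control's, and choose the medium with a low ratio and visible clearing.

In that medium, grow independent cultures to OD600 0.5 and distribute 10⁴–10⁵ cells with 10⁸ PFU per 200 µL well. Seal and shake, allowing 36–48 hours in minimal medium. Some wells should stay clear while others grow. Streak survivors three times and retest them before sequencing, keeping the same medium through adsorption and complementation so that the parent remains visibly sensitive.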